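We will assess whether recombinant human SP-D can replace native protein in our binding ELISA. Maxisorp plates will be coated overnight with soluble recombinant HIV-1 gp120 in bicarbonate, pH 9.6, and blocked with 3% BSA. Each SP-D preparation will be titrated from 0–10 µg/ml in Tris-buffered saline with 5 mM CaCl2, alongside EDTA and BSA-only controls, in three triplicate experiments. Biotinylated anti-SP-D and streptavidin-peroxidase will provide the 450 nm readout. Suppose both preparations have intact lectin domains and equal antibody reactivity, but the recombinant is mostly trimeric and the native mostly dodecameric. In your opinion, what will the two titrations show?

Suppose we reach the wrong conclusion with clean EDTA and BSA controls. What could they miss? One possibility is that gp120 on plastic exposes sites hidden on virions. But SP-D recognises mainly high-mannose glycans, which survive coating and are abundant on the exposed envelope too. Both preparations also meet the same surface. Presentation could change the size of their difference, but is unlikely to create the binding or reverse the ranking.

We might also mistake signal for affinity. At equal mass we add about the same number of lectin domains, packaged as three or twelve per molecule. Each binds sugar weakly, so a dodecamer gripping with several arms survives washing much better. It also retains more antibody epitopes per attachment. Equal antibody reactivity doesn't remove either advantage, so the curves won't give us intrinsic affinities.

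We should therefore see dose-dependent binding from both, largely abolished by EDTA and low on BSA. Native SP-D should rise at lower concentrations and give clearly higher absorbance, while the recombinant curve should be weaker and shifted right, possibly without plateauing by 10 µg/ml. We shouldn't substitute it weight for weight; for native-like performance, we'd need a dodecameric recombinant fraction.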